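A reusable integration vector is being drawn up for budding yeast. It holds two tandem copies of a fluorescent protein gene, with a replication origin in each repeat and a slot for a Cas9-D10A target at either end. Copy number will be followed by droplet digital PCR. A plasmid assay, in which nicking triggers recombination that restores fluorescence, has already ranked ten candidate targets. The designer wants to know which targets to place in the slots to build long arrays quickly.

The choice follows from how a copy is gained. A replication fork meets a nick and breaks. If it restarts on an earlier repeat, it copies part of the array again. With one nick, gain therefore reflects both how often forks break and how often repair adds repeats.

If the two ends acted independently, rates a and b would combine to a + b, and the best target would belong in both slots. However, both nicks act on one array, and each may change how the other is repaired. Write the combined rate as S × (a + b), where S is the synergy.

For two strong nicks, S can fall below one, and expansion can fail altogether. For a strong nick with a moderate one, S can be around two or three. Setting the strong rate to 1, a partner of 0.4 at S = 2 gives 2.8, whereas an equal partner gives only 2 even with perfect additivity. Simultaneous breaks may spoil repair, but that is unproven. Few pairs on two yeast arrays support the pattern, so S must be measured.

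1. Put the top target in one slot. Build versions with a moderate target, at roughly a third to half its activity, or a weak target opposite. Retain the origins, which help expansion.
2. In each integrated version, express both guides, each alone, and neither. Position can overturn the plasmid ranking.
3. Induce three or more cultures per condition for about three days.
4. Obtain generations, G, by summing log2(final density / initial density) across passages. The rate is (final copies − initial copies) / G.
5. Compute S = pair rate / (a + b). Test the interaction by two-way ANOVA, correcting for multiple comparisons.
6. Adopt the version with the highest pair rate, because a tiny denominator inflates S. Verify tandem repeats with long reads.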